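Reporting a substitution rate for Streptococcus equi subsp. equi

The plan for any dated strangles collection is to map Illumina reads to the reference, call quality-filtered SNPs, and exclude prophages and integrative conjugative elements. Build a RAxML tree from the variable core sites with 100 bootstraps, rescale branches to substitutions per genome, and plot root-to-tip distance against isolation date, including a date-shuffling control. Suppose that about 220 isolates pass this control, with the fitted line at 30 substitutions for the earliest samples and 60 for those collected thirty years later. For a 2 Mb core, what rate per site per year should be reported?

I'll start with the slope. The line rises from 30 to 60 substitutions over thirty years, which is one substitution per genome per year. The first 30 accumulated between the root and the earliest samples, so they don't belong in the numerator. Because the branches have been rescaled to substitutions per genome, the denominator is the whole 2 Mb core.

I wonder about recombination, since RAxML would count an imported tract as many separate mutations. To halve my answer, imports would have to supply about 15 of the 30 changes gained along a typical lineage. A single tract from a divergent donor could do that on one branch, but it would need to happen widely, or on a branch leading to many late isolates, to drive a fit through 220 genomes. S. equi subsp. equi is a highly clonal, host-restricted lineage with little core recombination, and exchange between its nearly identical strains would move very few variants. The prophages and conjugative elements, the main sources of imported variation, are already excluded. Any remaining large import should stand out as a dense SNP cluster or a jump above the line. I therefore expect a small effect.

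Could the changes be saturating, or could using only variable sites distort the lengths? Sixty substitutions in two million sites is about three per hundred thousand, so repeat hits are negligible. A variable-site alignment can make the model overcorrect somewhat, but with changes spread over many short branches, the rescaled lengths should stay close to the actual SNP counts. The date-shuffling result also supports a real accumulation with time.

I would report approximately 5 × 10⁻⁷ substitutions per site per year, equivalent to about one substitution per core genome per year, and describe it as a root-to-tip regression estimate averaged across the collection.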